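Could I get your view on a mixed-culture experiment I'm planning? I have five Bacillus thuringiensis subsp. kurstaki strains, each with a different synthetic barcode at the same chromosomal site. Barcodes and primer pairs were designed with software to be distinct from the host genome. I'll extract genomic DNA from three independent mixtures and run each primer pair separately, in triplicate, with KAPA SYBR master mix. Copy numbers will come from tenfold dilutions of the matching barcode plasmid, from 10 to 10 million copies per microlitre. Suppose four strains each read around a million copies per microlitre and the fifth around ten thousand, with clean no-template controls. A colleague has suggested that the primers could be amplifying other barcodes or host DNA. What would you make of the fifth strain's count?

I'll start with what a cell of the fifth strain goes through. It shares its medium, waits, centrifugation and lysis with four near-identical neighbours. If it sporulates, its DNA becomes much harder to release, so I wonder whether it could be present but missed. That would require it to be about 99% inaccessible relative to the others. With the same background and insertion site, and nothing suggesting different handling before mixing, I'd expect all five to respond much alike. Poor lysis would lower their counts together.

Once released, its barcode sits among roughly four hundred other genomes. At each annealing step, its primers meet plenty of wrong DNA, so your colleague's concern is reasonable. To supply the entire reading, though, each of those genomes would have to register at about 0.25% of a true target, a delay of only eight or nine cycles. That can happen with nearly identical sequences, but these were designed to be distinct. Both primers would need to extend from mismatched sites, facing each other and close together. Even one shared primer would leave the other to discriminate. I'd expect any such background to be far below ten thousand copies.

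The clean no-template controls argue against reagent contamination and primer dimers, although they cannot test cross-reaction because they contain no competing DNA. A melt peak matching the plasmid product would be reassuring, and running the fifth pair on DNA from the other four strains alone would answer your colleague directly.

I'd take the count as real. It lies well inside the standard curve, and the fifth strain is about a hundredfold less abundant than each of the others, or roughly 0.25% of the barcoded genomes recovered. That describes genome copies at harvest, which need not equal viable cells.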